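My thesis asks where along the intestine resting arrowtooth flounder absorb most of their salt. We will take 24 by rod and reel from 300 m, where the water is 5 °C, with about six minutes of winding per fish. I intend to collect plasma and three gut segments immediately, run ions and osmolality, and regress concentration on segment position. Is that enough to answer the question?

That slope could be created during capture. Six minutes of dragging may push seawater into the anterior intestine, adding Na⁺ and Cl⁻, raising osmolality and diluting Mg²⁺. Lacking a swim bladder does not prevent this.

Dissect eight fish aboard for comparison, and transfer sixteen immediately to quiet, aerated seawater at 5 °C to supply your resting estimates. Sample these on staggered dates from about nine days to several weeks, checking for stable values because the time needed is uncertain. Withhold food and handling for at least four days beforehand.

For both groups, bleed, euthanise, record gut contents, collect each segment and spin out solids. Fit group, segment and their interaction, with a random effect for fish. Resting gut fluid should nearly match plasma osmolality, so suspect seawater if the anterior fluid runs about 100 mOsm/kg higher.

This design cannot exclude a pressure effect, and it depends on the flounder surviving. If they do not, report post-capture concentrations and draw no conclusion about where resting absorption occurs.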